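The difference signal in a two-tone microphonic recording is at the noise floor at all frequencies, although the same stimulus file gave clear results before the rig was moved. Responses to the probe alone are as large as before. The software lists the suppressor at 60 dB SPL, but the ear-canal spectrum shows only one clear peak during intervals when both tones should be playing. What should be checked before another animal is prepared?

Check the suppressor's output path first, because that tone almost certainly isn't reaching the ear. The 60 dB in the software is only the requested level, and without a suppressor the subtraction leaves just noise.

Put the probe assembly in a coupler or small sealed syringe and play each channel alone. After a move, the likeliest fault is a loose or misplaced cable, followed by an amplifier or attenuator that is off, muted or reset. Next come changed output assignments in the software, then a detached or blocked sound tube or a damaged speaker.

To narrow it down, swap the leads at the two speakers. If the suppressor now plays through the probe's speaker, the fault is in the original speaker or its tube, so clear, reseat or replace it. If it is still missing, follow the signal from the interface output with an oscilloscope and fix the stage where it disappears. If both channels work alone, check the two-tone routing and that the spectrum can resolve the two frequencies.

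Before preparing an animal, recalibrate both channels and run the original file in the coupler. Both peaks should be within about 2 dB of target, with the microphone's difference signal at the noise floor. Save that spectrum as a reference for a quick check before each experiment.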